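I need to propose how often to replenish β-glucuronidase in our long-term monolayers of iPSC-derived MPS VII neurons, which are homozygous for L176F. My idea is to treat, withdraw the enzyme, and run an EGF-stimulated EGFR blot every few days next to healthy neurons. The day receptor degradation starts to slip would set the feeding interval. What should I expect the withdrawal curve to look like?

I should expect a flat line. These neurons lose EGFR normally even if they have never received enzyme, so withdrawal gives that assay nothing to detect. I could end up deciding that one dose lasts indefinitely, or that treatment is pointless.

The response that does depend on enzyme is ligand-induced loss of the coxsackievirus and adenovirus receptor, CAR. Healthy neurons lose more than half, untreated patient neurons lose essentially none, and treated ones return to about the healthy level. How long that correction lasts is what I have to measure.

On each test day I'll blot both receptors in healthy, never-treated, continuously treated and withdrawn neurons, with and without ligand. CAR gets canine adenovirus type 2 fiber knob. I'll try the progenitor conditions first: 200 ng/mL for 15 minutes at 4°C, then fresh medium at 37°C, sampling at 0, 0.5 and 2 hours and adjusting until healthy neurons show clear loss. I'll set the replenishment interval shorter than the time it takes CAR loss to weaken.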